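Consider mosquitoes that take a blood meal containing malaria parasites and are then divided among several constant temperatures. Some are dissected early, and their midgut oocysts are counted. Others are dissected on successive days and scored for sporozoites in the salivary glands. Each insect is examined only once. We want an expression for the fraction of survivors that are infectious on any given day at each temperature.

A positive gland requires three events.

First, oocysts must establish, with probability O.

Second, that established infection must eventually deliver sporozoites, with conditional probability C. Equating oocysts with future infectiousness assumes C = 1. For Plasmodium falciparum in laboratory Anopheles gambiae, this nearly holds at moderate temperatures, but C collapses above 28 °C, to roughly one-seventh at 30 °C, where evidence is limited.

Third, development must have finished. If each of n oocysts matures independently with cumulative gamma distribution G(t), at least one has finished with probability 1 − (1 − G(t))^n. Averaging over negative binomial loads with mean parameter μ and dispersion k, excluding zeros, gives

F(t) = [1 − (k/(k + μG(t)))^k] / [1 − (k/(k + μ))^k].

Multiplying the three probabilities yields p(t) = O × C × F(t).

As time passes, F approaches one and p approaches O × C, however fast development runs. Midguts therefore identify O, while the gland plateau identifies C. Fit both datasets jointly, with binomial gland counts and a separate C for every temperature. Verify each estimate against plateau prevalence divided by oocyst prevalence.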